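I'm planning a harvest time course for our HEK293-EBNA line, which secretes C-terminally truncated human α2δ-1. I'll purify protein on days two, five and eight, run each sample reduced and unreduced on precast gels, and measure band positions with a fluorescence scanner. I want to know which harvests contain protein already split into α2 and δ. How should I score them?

Band positions won't tell me, however precisely I scan them. For unknown reasons, this protein runs some 20 kDa lower after reduction while remaining mostly uncut. For each harvest I'll blot equally heated samples, with and without DTT, for δ, keeping 10–25 kDa products on the gel. I'll also compare intact masses before and after reduction. If the main species retains δ and its mass, it is single-chain. I'll score a harvest as processed only when reduction takes away both the δ signal and the matching mass.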